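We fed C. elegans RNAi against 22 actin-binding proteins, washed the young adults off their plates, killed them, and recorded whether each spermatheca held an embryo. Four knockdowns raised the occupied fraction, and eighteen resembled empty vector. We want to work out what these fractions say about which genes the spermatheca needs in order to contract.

Occupancy roughly equals ovulation rate times the time each embryo spends inside. In crawling worms, that time depends on spermathecal force and possibly on body wall contractions, whose contribution remains untested. If movement compensates for weak force, residence time stays normal, and so does occupancy, however many worms you count. Yet the same knockdown could fail most transits when held still.

It follows that counts can promote genes but cannot exclude them. Advance the four, film early ovulations in immobilized worms for the eighteen, and drop only those whose transit success and timing match identically mounted controls.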